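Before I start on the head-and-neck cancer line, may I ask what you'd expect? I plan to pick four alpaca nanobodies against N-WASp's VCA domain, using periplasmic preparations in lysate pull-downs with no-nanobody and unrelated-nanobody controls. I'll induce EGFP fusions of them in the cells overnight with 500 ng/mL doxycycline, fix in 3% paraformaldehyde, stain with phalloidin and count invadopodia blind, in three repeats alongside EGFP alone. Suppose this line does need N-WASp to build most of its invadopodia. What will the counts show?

The obvious expectation is fewer invadopodia. VCA is the part of N-WASp that binds actin monomers and activates Arp2/3, and it is small enough that a bound nanobody has a good chance of obstructing one of those contacts. Overnight induction should supply plenty of nanobody, and invadopodia turn over in minutes to hours, so existing ones won't hide the effect.

What could undo that? You are selecting binders made in the periplasm, where their disulfide forms, then asking them to work in the reducing cytosol. One that depends on that bond could misfold and leave the counts unchanged. But many nanobodies fold and bind well without it, which is why they are so widely used inside cells, often as fluorescent fusions. To lose the overall result, all four would have to fail, and nothing here suggests an unusually fragile set. A badly behaved one may also give itself away through dim or clumped EGFP. Folding could explain one weak performer, but it isn't a good reason to expect a blank experiment.

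So I expect the straightforward outcome to hold. Cells expressing the effective nanobodies should have fewer invadopodia than cells with EGFP alone, and probably a smaller fraction will form any. The reduction should be partial and vary among the four with epitope, affinity and expression, since some N-WASp will escape inhibition and some invadopodia don't need it.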